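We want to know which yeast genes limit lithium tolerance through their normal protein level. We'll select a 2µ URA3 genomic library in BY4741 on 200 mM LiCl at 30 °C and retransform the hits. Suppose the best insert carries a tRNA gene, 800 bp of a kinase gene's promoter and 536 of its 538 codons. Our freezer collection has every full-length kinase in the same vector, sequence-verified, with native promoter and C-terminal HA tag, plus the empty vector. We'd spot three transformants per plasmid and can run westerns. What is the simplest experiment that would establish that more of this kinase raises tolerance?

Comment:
The quickest route would be to pull the full-length kinase from the freezer and spot it against empty vector, so let's see whether that would support our claim. Retransformation deals with a chance host mutation. The tRNA gene could be responsible for the library hit, but any clone carrying only the kinase separates those possibilities. The 800 bp of promoter is ample for most yeast genes, and three transformants should cover ordinary variation in 2µ copy number.

The two missing codons look trivial, but they take the stop codon with them, so our hit makes a protein lacking its last residues and probably ending in vector-encoded sequence. Extreme C-termini can carry localization signals. In fact, 538 residues matches the casein kinase Yck1, whose final two cysteines are palmitoylated to hold it at the plasma membrane. We can't identify our kinase from length alone, but that shows how such a small loss could create tolerance through a misplaced enzyme rather than through more of the normal one.

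The freezer clone doesn't cleanly resolve this, because its HA tag alters the very same end. If the tag interferes with a terminal signal, both plasmids could confer tolerance for the same abnormal reason, and we'd mistake their agreement for confirmation. If the tagged clone failed, we couldn't tell whether extra kinase was ineffective or the tag had disabled it. A western would show that protein was present without showing that it behaved normally, and sequence verification doesn't address that either.

We'll make one new plasmid by restoring the native stop codon ahead of the tag in the freezer clone, then spot three transformants beside empty vector and the original hit, on selective glucose plates with and without 200 mM LiCl. Better growth on lithium with the untagged, full-length gene would establish the dosage effect. The altered end may well prove harmless, but we're fairly sure neither existing plasmid could settle the question alone.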